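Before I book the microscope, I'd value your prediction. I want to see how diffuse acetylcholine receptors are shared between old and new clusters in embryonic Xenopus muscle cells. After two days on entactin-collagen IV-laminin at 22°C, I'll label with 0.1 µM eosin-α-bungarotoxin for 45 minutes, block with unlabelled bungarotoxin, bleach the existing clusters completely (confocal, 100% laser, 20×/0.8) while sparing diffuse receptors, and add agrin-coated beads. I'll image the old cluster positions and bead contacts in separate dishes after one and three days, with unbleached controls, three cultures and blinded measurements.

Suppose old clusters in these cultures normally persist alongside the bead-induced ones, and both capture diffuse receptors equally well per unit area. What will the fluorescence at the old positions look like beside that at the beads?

I expect the old positions to be faint or blank while the bead contacts become fluorescent, at both one and three days.

If bleaching only made the old clusters invisible, both sites would collect labelled diffuse receptors and reach similar brightness per unit area. But would the clusters survive it? For them to be harmed, the dye would need to generate a lot of reactive oxygen close to the proteins holding them together, and eosin does just that. Its bromine atoms favour the triplet state, making it an efficient source of singlet oxygen, which is why it is used to inactivate proteins with light. You would be exciting it to exhaustion on densely packed receptors, roughly ten nanometres from rapsyn and the rest of the scaffold. That is well within singlet oxygen's reach, so I'd expect those clusters to stop trapping receptors and largely disperse.

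The spared diffuse receptors can still gather at the beads, where fresh scaffold assembles. It would therefore look as though new clusters outcompete old ones, when you had actually damaged the old ones. Your unbleached controls would keep their clusters, but couldn't tell you whether a dark, bleached site still exists.

Before booking, I'd switch to a much weaker photosensitiser, such as Alexa Fluor 488 bungarotoxin, and use the least light that bleaches it. In a pilot dish, stain for rapsyn a day later to confirm that the bleached clusters remain.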